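Skimming, I would pick the tomato leaf smothered in embryos as the success. Yet switching on regeneration genes through the whole medium gives embryos that stall, possibly from competition or excess expression. A small bead of inducer gives fewer, which can become plants. The strongest instruction to develop need not give the most finished product.

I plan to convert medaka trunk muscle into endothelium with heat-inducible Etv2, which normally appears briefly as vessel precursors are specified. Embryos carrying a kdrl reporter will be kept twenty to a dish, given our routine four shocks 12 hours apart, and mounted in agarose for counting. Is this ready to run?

I have chosen heavy induction with nothing milder beside it, so if yield peaks partway, I won't know that I have passed the peak. My repeated shocks correspond to the inducer-filled medium, and converted fibres to the plants. An empty trunk could persuade me that medaka muscle cannot convert.

Repeating a normally transient factor can erase its effect. In zebrafish, one Etv2 pulse gives robust ectopic kdrl:GFP, while four at my spacing leave essentially none. For medaka that is only a suspicion, especially as cultured human cells convert under days of continuous ETV2.

So I need a pilot, varying time where the bead varies area and dose. I'll find the responsive age with single shocks, then compare one, two and four at matched starting and imaging ages. I'll include equally heated siblings lacking inducible Etv2 and, if tolerated, continuous induction with and without withdrawal.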